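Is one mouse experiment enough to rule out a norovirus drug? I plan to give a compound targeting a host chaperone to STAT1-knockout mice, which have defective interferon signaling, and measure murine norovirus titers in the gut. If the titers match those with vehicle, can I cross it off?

Not on that alone. Trifluoperazine blocks dengue in wild-type macrophages but fails in interferon-receptor-deficient AG129 mice and their macrophages. Something similar seems possible with your compound and strain.

Infect marrow-derived macrophages from your knockouts and from wild-type mice. Compare compound with vehicle within each strain, measuring viral RNA and infectious titer, and make sure that cells survive and virus replicates.

If knockout cells respond and the mice get enough drug, believe the negative. If just the wild-type cells respond, class the compound as undecided and test it in an interferon-competent model.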